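A prion immunoblot is meant to reveal contamination by showing protein that survives digestion and shifts to a smaller size. Protein dried on steel can survive without shifting, possibly because attachment protects its cleavage sites. Insisting on the shift therefore passes dirty surfaces. Any mandatory sign creates this blind spot for true cases that lack it.

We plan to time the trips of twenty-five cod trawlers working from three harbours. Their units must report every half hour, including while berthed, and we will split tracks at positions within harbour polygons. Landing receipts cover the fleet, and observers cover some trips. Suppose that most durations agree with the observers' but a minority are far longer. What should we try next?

Requiring a harbour position is like requiring the shift, and a call made in silence is the contamination that gets missed. It joins neighbouring trips, which would explain errors that are large and always upward. Reporting rules notwithstanding, about one trip in eight can have no in-port record at one end. The blot still has a band to reinterpret, whereas we have only a gap, and flagging it leaves the duration unknown. Reconstruct the call instead.

1. Inspect the long trips for gaps near harbour, especially those over four hours.
2. Calculate spare time = gap − (d1 + d2)/v, from the distances to port before and after the gap and the transit speed.
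3. Split inbound-then-outbound gaps that leave time to stop, tuning each harbour's thresholds on known trips.
4. Match receipts by vessel, dates and fishing area.
5. Time each arrival and departure from travel to the dock, then recheck against observers, allowing about an hour.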